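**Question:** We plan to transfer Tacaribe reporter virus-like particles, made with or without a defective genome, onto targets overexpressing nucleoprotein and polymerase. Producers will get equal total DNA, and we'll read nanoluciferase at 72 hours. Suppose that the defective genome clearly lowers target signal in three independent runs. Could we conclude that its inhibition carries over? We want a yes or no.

**Best answer:** Most people would ask about unequal transfection loads, but you're matching total DNA.

More interesting is that you're measuring a loss with a boosted detector. When output sits near its ceiling, the activity beneath can drop a long way unnoticed. A mildly weakened bacterium can kill injected insects just as its parent does, probably because both overwhelm the host.

Your helpers are such a boost. In the Tacaribe system they largely hide interference even though less minigenome is packaged, probably by ending competition for replication machinery. That's why untransfected targets, if bright enough, are normally the primary readout.

But this bias shrinks differences, so it misleads when you find no effect or want the effect's size. You would have a clear drop despite it, and you ask only whether one exists. So yes, conclude that the inhibition carries over to targets, and report the result with the conditions you used. That claim needs no extra arm.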